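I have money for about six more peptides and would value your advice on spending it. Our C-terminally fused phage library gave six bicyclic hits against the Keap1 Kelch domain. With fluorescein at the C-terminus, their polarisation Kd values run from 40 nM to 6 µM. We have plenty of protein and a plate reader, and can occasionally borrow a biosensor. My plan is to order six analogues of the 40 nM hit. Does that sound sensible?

Buy the original six unlabelled instead, because you may be about to optimise the wrong one. Fluorescein can cost a peptide a hundredfold in affinity even at the terminus that tolerated phage. That warning rests on little evidence, but competition will settle it for your set.

1. Mix 1 nM of your 40 nM tracer with about 80 nM Keap1, which binds roughly two-thirds of it.

2. Titrate in each unlabelled hit and read anisotropy at equilibrium.

3. Fit Ki by solving R = r + Lr/(Kd + r) + Ir/(Ki + r) for free protein r. R, L and I are total protein, tracer and competitor, Kd belongs to the tracer, and its bound fraction is r/(Kd + r). This handles the depletion that shortcut conversions miss.

4. Borrow the biosensor for surface plasmon resonance if midpoints cluster near the Keap1 concentration, or if a hit fails to compete and might bind elsewhere.

Design analogues around the strongest unlabelled binder. If its existing conjugate is much weaker, test an N-terminal label when you next need a tracer.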